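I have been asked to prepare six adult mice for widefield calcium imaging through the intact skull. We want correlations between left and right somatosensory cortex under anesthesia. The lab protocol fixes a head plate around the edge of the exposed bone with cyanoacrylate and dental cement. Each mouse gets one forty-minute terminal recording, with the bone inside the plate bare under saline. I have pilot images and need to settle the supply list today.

Does the choice of glue matter here? It does when the camera looks through it for weeks. Cyanoacrylate and methacrylate harden on their own and can lock in bubbles and drying marks, and each hidden pixel spoils the correlation with its opposite number. For that job I would favor the UV-cured adhesive NOA61 under a coverslip, without chemical pretreatment, since I could remove flaws before curing. Labs differ on the benefit, so I would test it on a few animals first.

But our light passes through saline and bare bone, and each animal is recorded once. There is no adhesive over the cortex to trap anything, and no window that must last. The glue only holds the plate, so the existing protocol is right.

I will order our usual supplies, attach the plate to clean, dry bone, and let everything set before adding saline. Then I will confirm that vessels are visible on both sides, keep the well topped up, and compute the correlations as planned.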